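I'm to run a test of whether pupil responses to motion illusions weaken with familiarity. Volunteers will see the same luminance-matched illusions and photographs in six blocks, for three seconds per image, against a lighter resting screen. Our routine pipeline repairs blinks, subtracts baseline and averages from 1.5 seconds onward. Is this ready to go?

I notice that nothing counts until well after the stimulus arrives. Anything that corrects itself quickly will be underrepresented. I remember that the antioxidant tempol briefly lowers a damage marker in inflamed mouse skin, yet leaves no reduction by the next day, possibly because of protein turnover.

My equivalent is the constriction to illusions, which starts receding around one second. It could shrink across blocks while I reported no effect of familiarity.

The pipeline needs changing first, since category-specific responses can begin at 350–500 ms. I'll average all three seconds, fit slopes over about 400–650 ms, and compare blocks within each person. I'll also put matched, non-illusory patterns in every block. If their slopes change equally, I can't credit a fading perception of motion.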